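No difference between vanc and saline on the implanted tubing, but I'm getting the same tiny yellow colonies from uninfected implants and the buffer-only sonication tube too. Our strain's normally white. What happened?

You almost certainly have contamination during processing, since the buffer-only tube never saw an animal. The likeliest source is the buffer or sonicator water getting under caps, followed by tubes or plates. These counts can't tell you whether vancomycin worked.

Plate the bath water and buffer before and after sonication, and incubate an unopened plate. Gram stain the yellow colonies or get a MALDI identification. Gram-negative rods would suggest a water organism, which vancomycin wouldn't touch, while Micrococcus suggests handling.

Use fresh sterile buffer, clean and refill the bath, and sonicate capped tubes in sealed bags, disinfecting them before opening. Get clean blanks before using more animals.

If white colonies are distinguishable, recount them as a provisional result. If saline implants have none, check your inoculum too.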